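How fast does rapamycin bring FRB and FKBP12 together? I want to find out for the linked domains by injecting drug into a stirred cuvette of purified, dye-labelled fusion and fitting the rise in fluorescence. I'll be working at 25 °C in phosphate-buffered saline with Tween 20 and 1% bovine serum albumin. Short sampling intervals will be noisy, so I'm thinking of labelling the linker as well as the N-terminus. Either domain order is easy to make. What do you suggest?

Adding a dye is a natural answer to noisy traces, and it can help antibody sensors, but a linker dye lowers this fusion's fold response to rapamycin. You would be fitting a smaller fractional rise above baseline.

Use one ATTO520 on an N-terminal tag, followed by eight flexible residues, FRB, about fifteen unlabelled linker residues and FKBP12. Keep that order, because a single N-terminal dye responds less with FKBP12 first.

Check the endpoint before timing anything. With 0.5 nM sensor in your buffer, 1 µM rapamycin should give about 1.5 times the fluorescence of solvent alone. Most of the quenching remains after binding, so don't wait for a much higher plateau.

Next, record a baseline, inject the drug and follow the signal until it levels off. Record a solvent injection too, and measure your mixing time so that you don't mistake it for the protein's response. Average repeated traces to reduce noise, and take your rates from the singly labelled, FRB-first protein.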